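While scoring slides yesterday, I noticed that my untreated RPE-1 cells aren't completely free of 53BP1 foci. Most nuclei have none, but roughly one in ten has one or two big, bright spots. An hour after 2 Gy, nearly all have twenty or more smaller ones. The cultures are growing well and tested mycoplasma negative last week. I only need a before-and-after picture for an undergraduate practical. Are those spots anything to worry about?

No, those spots are normal. They're almost certainly 53BP1 nuclear bodies, which form in G1 cells around DNA that wasn't fully replicated in the previous cycle. One or two in about a tenth of nuclei is typical of healthy RPE-1 cultures, and twenty or more smaller foci an hour after 2 Gy is the response you'd expect.

Your current slides should do nicely. When you take the pictures:

- Set the exposure on the irradiated slide so the small foci are clear, then keep the same exposure and display settings for the untreated one.
- Choose representative fields with ten to twenty nuclei, and include DAPI so students can see the cells that have no foci.
- Leave a nucleus with a big spot in the untreated picture, since it shows that cells experience some DNA damage even without radiation.

For the caption, you could write: "Untreated cells occasionally contain one or two large 53BP1 bodies arising from normal replication stress. After irradiation, many smaller foci mark DNA double-strand breaks."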